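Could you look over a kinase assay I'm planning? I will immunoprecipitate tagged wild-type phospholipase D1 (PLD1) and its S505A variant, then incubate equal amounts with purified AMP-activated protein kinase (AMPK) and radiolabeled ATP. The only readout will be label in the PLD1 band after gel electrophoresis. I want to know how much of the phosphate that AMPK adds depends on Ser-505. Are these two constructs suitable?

Yes, they are. Alanine at Ser-505 becomes a concern when you need PLD1 to work as a lipase. There are informal indications that S505A has no basal activity, which would make its failure to respond to a stimulus uninterpretable, so activity experiments call for S505Q. In your assay, PLD1 serves only as the kinase's substrate. Alanine cannot accept a phosphate, and that is the property you need.

Sequence both constructs in full. Run the reactions side by side with the same AMPK preparation, ATP mixture and incubation time, choosing a time at which labeling is still rising. Include reactions without AMPK to reveal any kinase that comes down with the beads, and an empty-vector immunoprecipitate to reveal unrelated bands.

Divide the radioactivity in each PLD1 band by the amount of PLD1 in that lane, and subtract the corresponding value without AMPK. The drop from wild type to mutant estimates the labeling that depends on Ser-505, and any remainder points to other sites. Go ahead with S505A as planned.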